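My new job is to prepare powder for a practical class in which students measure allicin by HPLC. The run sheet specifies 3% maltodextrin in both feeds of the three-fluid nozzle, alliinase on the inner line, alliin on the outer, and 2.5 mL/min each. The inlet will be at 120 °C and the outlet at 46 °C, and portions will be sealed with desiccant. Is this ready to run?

I needn't fret about cooking the enzyme, given the maltodextrin and that low outlet temperature.

I'm less comfortable with the assumption that separate feeds stay separate after spraying. During evaporation, a small solute can cross distances that a protein cannot, and the middle of the drop is still liquid after a skin has formed. Burying a catalyst there gives it the longest possible time to work on whatever drifts in.

On this sheet the buried catalyst is alliinase, and alliin probably drifts in and reacts before the particle is dry. Allicin doesn't keep, so I'd be giving up over 20% of the yield. The students would compare their results with the theoretical 0.46 mg per mg of alliin and blame their pipetting for the extra gap.

So the sheet needs one correction: alliin goes on the inner line and alliinase on the outer. The enzyme needs distance from its substrate more than it needs cover. I'll label both tubes and leave the flows and temperatures alone. Before portioning, I'll give a dissolved sample an hour to convert, and check it against a blend of separately dried powders with the same loadings.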